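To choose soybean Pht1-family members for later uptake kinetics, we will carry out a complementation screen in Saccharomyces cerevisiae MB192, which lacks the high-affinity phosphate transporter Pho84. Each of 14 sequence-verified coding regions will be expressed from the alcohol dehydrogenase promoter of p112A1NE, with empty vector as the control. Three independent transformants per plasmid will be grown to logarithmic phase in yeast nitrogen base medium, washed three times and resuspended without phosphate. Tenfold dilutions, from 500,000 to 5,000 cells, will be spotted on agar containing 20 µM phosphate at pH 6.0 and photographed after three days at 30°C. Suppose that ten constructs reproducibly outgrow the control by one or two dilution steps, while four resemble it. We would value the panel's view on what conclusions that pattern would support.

The phosphate that ends up in your colonies can come from the plate or from the cells themselves. Washing removes carried-over medium but leaves vacuolar polyphosphate, which can support a few divisions, and agar may add phosphate beyond the nominal 20 µM. Both sources, along with the remaining yeast transporters, will give some background growth. However, the control shares the same preculture and agar, and stores would have to support roughly three to seven extra doublings to mimic your difference. That is unlikely, and extra phosphate in the agar would tend to narrow the gap.

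Once phosphate is inside, your readout depends on its conversion into growth, so a foreign protein could conceivably alter growth for unrelated reasons. But constitutive expression of a membrane protein is usually neutral or burdensome. Ten members of a phosphate transporter family giving a ten- to hundredfold apparent advantage, in an uptake mutant on limiting phosphate, are much better explained by uptake. A parallel high-phosphate plate would confirm this cheaply.

The losses matter more for the four negatives. A correct coding sequence can still yield protein that is scarce, misfolded or retained in the endoplasmic reticulum, or that transports poorly at this concentration and pH.

The pattern therefore supports concluding that ten constructs complement the low-phosphate growth defect of MB192, consistent with functional phosphate transport, and you should take them forward to kinetics. Spot strength won't rank their affinities, because it also reflects expression and targeting. Describe the other four as not complementing under these conditions, without calling them inactive.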